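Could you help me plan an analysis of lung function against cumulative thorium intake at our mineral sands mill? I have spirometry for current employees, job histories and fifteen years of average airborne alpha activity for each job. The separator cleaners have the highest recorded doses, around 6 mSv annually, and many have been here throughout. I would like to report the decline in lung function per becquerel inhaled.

Most people would multiply job averages by time served and fit the regression. However, those intakes can be severalfold low, which would inflate your decline per becquerel, and workers with matching records may have very different intakes. Check the exposure axis first.

1. Verify sampler efficiency at your particle size, correct filter self-absorption, match breathing rates to workload, and sample individual cleaners repeatedly.
2. Confirm that predicted thorium levels exceed detection limits and dietary background. Then obtain repeated 24-hour urine ICP-MS from long-serving cleaners and unexposed controls, adding lung counts where feasible.
3. Divide each background-corrected result by the ICRP Type S prediction for 1 Bq/day over that worker's service. This gives average daily intake.
4. Compare with air estimates for matching years, varying particle size, breathing route and dissolution rate. Investigate persistent differences and reassess those individuals.
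5. Fit the regression across the plausible intakes and report how far the slope moves.

Keep nondetects as upper limits, since dropping them exaggerates the discrepancy. Don't scale the whole workforce by the cleaners' ratio.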